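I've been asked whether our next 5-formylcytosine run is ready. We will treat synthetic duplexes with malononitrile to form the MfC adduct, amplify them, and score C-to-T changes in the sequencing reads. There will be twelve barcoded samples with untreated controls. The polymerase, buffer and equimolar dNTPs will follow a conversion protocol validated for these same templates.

The enzyme must cross a base with more than one possible partner, and that can cost product if the favoured partner is awkward to extend. I know that Thermo Sequenase at pH 7.0 inserts A or G opposite MfC and pauses after A, so direct extension benefits from low dATP and high dGTP. Should I borrow that adjustment?

It helps when stalled fragments clutter a gel and either partner is acceptable. This job is a conversion assay, under conditions already validated for it, and A insertion is the signal. A strand given G would be read as C, so favouring G would hide the sites I want. I'll keep the equimolar mix and approve the run as written.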